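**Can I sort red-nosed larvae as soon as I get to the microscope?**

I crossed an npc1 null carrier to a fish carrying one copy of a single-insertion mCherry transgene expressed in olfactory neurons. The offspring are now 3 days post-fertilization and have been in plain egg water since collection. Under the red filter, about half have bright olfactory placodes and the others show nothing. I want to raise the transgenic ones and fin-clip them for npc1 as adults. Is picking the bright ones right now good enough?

Yes, you can pick them now.

Timing matters in a similar-looking sort, in which LysoTracker Red is used to find npc1 homozygotes at 3 days. All the larvae absorb that dye, and mutants start out only slightly brighter. They need about two hours in dye-free water, after which sibling placodes have faded and mutant placodes still glow.

Your larvae have only ever been in plain egg water. Their red signal is mCherry made by their own cells, so the negative fish have no dye to lose. A washout would add no contrast, and an ordinary transgene screen will do the job.

1. Prepare two labeled dishes of fresh egg water, one for positives and one for negatives.
2. Anesthetize a small batch in 0.16 mg/ml tricaine.
3. Using the mCherry filter, look at a nontransgenic larva of the same age to learn what background looks like. Ignore any autofluorescence from the yolk.
4. Turn each larva so that you can see the paired placodes in front of its eyes. Pipette those with a clear red signal into the positive dish and the rest into the other.
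5. Count both groups. A parent with one copy of a single insertion should pass it to about half its offspring, which fits what you see.
6. Rinse away the tricaine, return the positives to 28.5°C and check that they resume swimming.
7. Raise them and genotype fin clips as you intended.

The red signal tells you only that a fish inherited the reporter. Assuming the reporter parent is wild type at npc1, about half of your positives will carry the null allele and none will be homozygous. Raise at least twice as many fish as the number of carriers you need, with some extra to cover normal losses.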